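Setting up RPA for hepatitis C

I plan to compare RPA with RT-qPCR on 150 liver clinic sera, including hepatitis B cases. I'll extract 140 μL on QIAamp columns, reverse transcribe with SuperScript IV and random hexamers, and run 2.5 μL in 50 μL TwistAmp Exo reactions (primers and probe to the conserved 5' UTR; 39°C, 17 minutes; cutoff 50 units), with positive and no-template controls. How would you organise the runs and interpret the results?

Let's imagine we finish with clean controls but RPA has missed infected patients. A purified positive control shows that the amplification works, but it cannot tell us whether enough of each patient's virus reached the tube.

So we work backwards through the volumes. If we elute in 60 μL, put 10 μL into a 20 μL reverse transcription and take 2.5 μL, we test about 3 μL of serum. Needing a few tens of copies would put our limit at roughly 10,000 copies per mL. Untreated chronic infection usually runs at 100,000 to 10 million IU/mL, so most samples have ample margin. This would matter mainly if many patients were partway through treatment.

Could we instead lose the target in an individual extraction, or miss it through a genotype mismatch? Column extraction of serum is dependable, and the cDNA is diluted twentyfold, so widespread loss or inhibition is unlikely. The 5' UTR is highly conserved and RPA tolerates scattered mismatches, so an alignment against local genotypes should suffice. A shared extraction failure could fool both assays, which a weak positive serum in each batch would reveal.

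We can therefore go ahead as planned and expect close agreement, with any misses concentrated at low viral loads. We split each eluate between the methods, spread hepatitis B and other sera across small runs, and carry negative and weak positive sera through extraction. We start reactions together with magnesium acetate, mix again at about four minutes, and keep finished tubes closed. In valid runs, we call a rising curve that passes 50 baseline-corrected units by 17 minutes positive. We report sensitivity and specificity against RT-qPCR, broken down by viral load, and re-extract discordant samples without replacing their original calls. Hepatitis B sera should be negative unless the patient is coinfected.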